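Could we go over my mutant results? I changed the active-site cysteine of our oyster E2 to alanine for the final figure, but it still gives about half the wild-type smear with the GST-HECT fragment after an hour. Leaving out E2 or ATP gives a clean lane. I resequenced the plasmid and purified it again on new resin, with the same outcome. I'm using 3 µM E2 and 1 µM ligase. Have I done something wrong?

Probably not. A truncated GST-HECT ligase can give a smear with an E2 that can't carry ubiquitin, and omitting E2 misses this because it removes the protein along with its chemistry. The mechanism and how often it happens are unclear, so rule out two ordinary causes.

Align your E2 with human UBE2D2 and check that you changed the equivalent of Cys85, about eight residues after the conserved catalytic asparagine. Nearby cysteines and tag numbering offsets are easy traps. Wild-type contamination is less likely after new resin, but a shared sizing column, concentrator or mixed glycerol stock could supply it, and a few percent could be enough.

Incubate 3 µM of each E2 with 100 nM E1, 20 µM ubiquitin and Mg-ATP for 10 minutes without ligase, then run with and without DTT. Substantial DTT-sensitive mutant charging on Coomassie points to the wrong cysteine, so mutate the one the alignment identifies. A trace visible only by ubiquitin blot points to contamination, so retransform, pick a single colony and purify without shared equipment. Intact mass and peptide mapping can resolve ambiguity. If only the wild type charges, it may well be active, but this smear can't establish transfer.

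For the figure, use about 0.3 µM E2 and sample at 2, 5, 15 and 30 minutes, because a saturated wild-type lane exaggerates residual activity. Show the mutant and charging gel too. If the mutant smear persists, try full-length ligase, or follow discharge of purified, charged E2 onto the ligase without E1. A compatible RING ligase, which relies on the E2's own chemistry, can confirm that your E2 is active.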